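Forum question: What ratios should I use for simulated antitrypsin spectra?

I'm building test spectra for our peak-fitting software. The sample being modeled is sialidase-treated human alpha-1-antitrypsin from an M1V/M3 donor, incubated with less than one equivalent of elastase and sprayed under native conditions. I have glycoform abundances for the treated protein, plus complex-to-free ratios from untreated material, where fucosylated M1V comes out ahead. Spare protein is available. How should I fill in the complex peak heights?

**Best answer**

Give matching mono- and non-fucosylated forms of desialylated M1V the same ratio, taken from treated material. Importing the untreated advantage would make your fucosylated complex peak too tall. Although sialidase leaves fucose in place, it abolishes the benefit. Simulations suggest that core fucose steers the arms at Asn271 (precursor numbering), whose terminal sugars reach the reactive center loop. That explanation remains an inference.

Use your spare protein to establish the inputs:

1. Challenge treated and untreated portions with an identical substoichiometric elastase dose, wherever both spectra resolve. Verify full digestion, because a remaining sialic acid adds 291 Da, nearly the 292 Da of two fucoses.
2. Match peaks separated only by one fucose, 146 Da. Handle your variants individually. M3 sits 14 Da below M1V and has no fucose advantage even before treatment.
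3. Over three or more independent experiments, obtain R = complex intensity/free inhibitor intensity and F = R(monofucosylated)/R(non-fucosylated). Use a common R when F and its uncertainty fit within your tolerance around one. If treated M1V stays above one, inspect it for surviving sialic acids and overlapping adducts. Each simulated complex height is then R times the free peak height.
4. Determine linkage on another portion with neuraminidase plus galactosidase. Antennary fucose shields a galactose, leaving that isomer 162 Da heavier than the core isomer. If GlcNAc adducts interfere, N-acetylglucosaminidase widens the gap to about 365 Da.
5. Map the sites by glycoproteomics. Fucose at Asn271 is roughly nine-tenths core-linked, while antennary fucose and extra branches sit mostly at distant Asn107. Those appear not to matter, but the antennary evidence comes from trimmed protein and cannot rule out an effect in intact protein.

Don't hard-code equality for other serpins. Desialylated antichymotrypsin still needs glycoform-specific references with chymotrypsin. Also, avoid labeling R as an equilibrium constant.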